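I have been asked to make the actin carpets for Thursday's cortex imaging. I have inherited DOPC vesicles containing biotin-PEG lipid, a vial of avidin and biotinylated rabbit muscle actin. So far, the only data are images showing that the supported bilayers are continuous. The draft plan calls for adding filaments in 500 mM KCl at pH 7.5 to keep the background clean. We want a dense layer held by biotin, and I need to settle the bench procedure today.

I will drop the loading KCl to 50 mM before changing anything else. Avidin has a pI of about 9.5–10, so it is positive in our buffer and attracts negatively charged actin. The draft assumes that salt removes unwanted sticking while biotin capture carries on. But affinity is no help until biotin reaches the pocket, and that attraction helps it get there. I should expect dense coverage within minutes at 50 mM and very little at 1 M, which makes 500 mM a gamble.

If we turn out to need high salt, I will change the linker. Neutravidin loads at either extreme, while acidic native streptavidin needs 0.5–1 M.

At the bench, I will make bilayers with about 0.1 mol% biotin-PEG lipid, saturate them with avidin and wash out the excess. My filaments will be phalloidin-stabilised, with biotin on one monomer in six. I will deliver them through a cut tip, keeping chamber actin around 10–100 nM to avoid clumps. Each dose gets about ten minutes, and I will stop when density stops rising, probably after two to five doses. Then I will wash with five to ten chamber volumes at 50 mM KCl.

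How will I judge it? I want motionless lines in TIRF. If I see dots, widefield will tell me whether they are long filaments waving from single anchors. Filaments floating above bare patches would tell me to reduce salt before spending more actin. Above a full carpet, they are just surplus.

I still need separate evidence that biotin does the holding, so a second chamber gets unbiotinylated filaments. If many stay, I will move to neutravidin. I must also check that the carpet survives Thursday's imaging buffer.

The evidence for these salt choices is mostly qualitative and does not establish specificity. Before using an intermediate concentration, I would compare a few salt levels, each with a biotin-blocked control.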